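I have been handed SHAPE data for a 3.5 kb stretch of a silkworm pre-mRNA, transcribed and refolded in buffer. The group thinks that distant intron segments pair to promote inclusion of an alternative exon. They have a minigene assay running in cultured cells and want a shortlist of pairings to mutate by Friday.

Splicing happens on a growing, protein-coated transcript, whereas these reactivities describe the prevailing fold of naked RNA. Restraints could suppress the pairing I need, even with extensive sampling. I will fold the entire sequence with and without SHAPE, with no distance limit, and shortlist shared, SHAPE-only and thermodynamics-only helices, ranked by pairing probability within each group. A reactive strand or competing hairpin will not lower a thermodynamics-only candidate's rank. I don't know how many will be false leads, so compensatory mutations in the minigene must decide.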